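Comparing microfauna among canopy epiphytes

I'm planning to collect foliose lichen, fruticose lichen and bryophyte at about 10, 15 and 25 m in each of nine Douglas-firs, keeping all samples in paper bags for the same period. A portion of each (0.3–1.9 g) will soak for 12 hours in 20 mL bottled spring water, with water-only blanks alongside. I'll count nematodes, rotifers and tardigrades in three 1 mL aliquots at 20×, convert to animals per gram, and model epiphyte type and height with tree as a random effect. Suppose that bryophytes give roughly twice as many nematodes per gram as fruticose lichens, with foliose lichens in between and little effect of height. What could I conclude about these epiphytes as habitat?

Soaking rehydrates dormant animals and lets some of them move or wash into the water, so your counts measure extractable animals per gram. Equal time in paper bags should leave the samples comparably air-dry, and sampling every type at each height in each tree separates epiphyte type from location.

Could the epiphytes simply release their animals differently? To create your result from equal populations, bryophytes would have to release nematodes about twice as readily as fruticose lichens. Yet dense shoots and leaf axils should hold animals back more than open lichen branches do, so any bias would probably shrink the difference.

Provided the model supports the contrast, you can conclude that bryophytes in these Douglas-firs support more nematodes per gram than fruticose lichens, roughly double by your method, with foliose lichens intermediate. Epiphyte type matters more than height between 10 and 25 m. The ranking fits the idea that compact growth forms keep water films longer, although you haven't tested that mechanism. Rotifers and tardigrades may rank the habitats differently, so read their counts separately.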